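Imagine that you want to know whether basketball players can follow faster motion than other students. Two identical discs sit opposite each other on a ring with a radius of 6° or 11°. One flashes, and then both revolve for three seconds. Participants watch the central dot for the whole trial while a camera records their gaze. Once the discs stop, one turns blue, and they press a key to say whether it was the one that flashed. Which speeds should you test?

With circling targets and an eye tracker in the room, it is worth asking how the answer gets out of the participant. When people report position by making a saccade to a revolving target, their eyes fall short even at speeds they can easily follow with attention. In that kind of experiment, you would limit speed along the path to around 20°/s to keep saccades at about 85 percent of the required length. On our larger ring, that would be only 0.3 revolutions per second.

Our participants, however, look at the centre and press a key. There is no landing point in the measurement, and such a low cap would leave nearly everyone performing perfectly. So we run an ordinary tracking threshold experiment.

First, choose rates that straddle the expected attentional limit of about two revolutions per second. Seven rates from 0.5 to 3.5, in steps of 0.5, are a reasonable start. Use the same ones on both rings, because that limit changes little with radius.

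Second, give some practice, and confirm that the slowest rate is easy and the fastest brings people close to guessing. Extend the range if necessary.

Third, shuffle rates, radii and directions across trials. Randomise starting angles, and turn the cued disc blue on half the trials, so that guessing yields 50 percent correct.

Fourth, use the gaze record to reject trials on which fixation broke, with a criterion fixed beforehand and shared by both groups.

Fifth, fit each person's accuracy against revolution rate, separately for each ring, using a curve that descends from near perfect to chance. Read off the rate giving 75 percent correct.

Finally, compare those thresholds between players and other students, treating radius as a repeated measure. Report the difference in revolutions per second with its confidence interval.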